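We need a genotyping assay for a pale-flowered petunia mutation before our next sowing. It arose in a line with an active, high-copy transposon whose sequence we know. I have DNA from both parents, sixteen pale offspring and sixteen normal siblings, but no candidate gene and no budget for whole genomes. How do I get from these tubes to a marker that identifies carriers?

Your marker depends on finding a genuine insertion boundary that tracks flower color.

1. Order an outward-facing element primer with about 28 matching bases, plus four walkers ending in ten degenerate bases and a six-base palindrome. Put one common 19-base tail on all five.
2. Test each walker at 0.4 µM with 0.2 µM element primer, 40 ng DNA and Taq. Follow 20 cycles at 72°C with only two annealing at 60°C.
3. Dilute 30-fold and run 25 two-step cycles at 72°C with 0.4 µM tail primer.

The two-cycle limit matters most. Walker priming appears so inefficient that products needing it twice stay rare, while boundaries need it once. Thus, if single-primer controls lack bands, you can score the pattern directly. Nesting every sample would add work for little gain.

Clone a band shared by all pale plants and missing from some normal siblings. Sequence it, identify the locus, and design two flanking primers to use with an element primer. Confirm cosegregation, since this approach has support only from maize. It may also miss insertions, so try more walkers if nothing tracks.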